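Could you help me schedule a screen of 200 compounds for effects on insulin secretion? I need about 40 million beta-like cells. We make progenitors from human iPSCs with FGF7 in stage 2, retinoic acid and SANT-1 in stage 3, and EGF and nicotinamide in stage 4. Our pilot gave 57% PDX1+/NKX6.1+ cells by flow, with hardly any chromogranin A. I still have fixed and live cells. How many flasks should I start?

Base the flask count on a measured endocrine yield. Your recipe has no BMP inhibitor, so many of those double-positive cells could also be expressing intestinal genes, and such cultures can make almost no beta-like cells. Scarce chromogranin A does not exclude this.

1. Stain the fixed cells for PDX1, NKX6.1 and CDX2 together, with definitive endoderm as the negative control. Divide the triple-positive count by the PDX1+/NKX6.1+ count. Total CDX2 misleads because good cultures can contain CDX2+ cells lacking NKX6.1.
2. If that share is high, repeat the pilot with 50 ng/mL Noggin throughout stages 2–4. Check that CDX2 falls and double-positivity holds, since the evidence is limited and lines differ. Avoid substituting LDN193189 in stage 2 alone, which can lower CDX2 without improving yield.
3. Whatever the stain shows, run a small endocrine induction, with the original and any revised recipe side by side. Count C-peptide+/NKX6.1+ cells per starting flask.
4. Divide 40 million by the better yield, and add a margin for handling losses.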